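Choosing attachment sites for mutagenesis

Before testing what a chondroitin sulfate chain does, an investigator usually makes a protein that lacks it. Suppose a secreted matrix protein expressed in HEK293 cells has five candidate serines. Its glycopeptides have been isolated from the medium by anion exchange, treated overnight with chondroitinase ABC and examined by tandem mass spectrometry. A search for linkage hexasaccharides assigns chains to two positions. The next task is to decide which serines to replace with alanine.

A chain-free mutant requires a complete site map, and this search cannot guarantee one. Nucleic acids from the culture accompany the chains through enrichment and slow the lyase. Octasaccharides can become the principal remnant, leaving the hexasaccharide at some sites too faint to identify. A double mutant might therefore retain a chain, and its unchanged activity would be misread.

First reanalyse the spectra with serine additions of 993.2809 + 379.1115n + 79.9568s Da, for zero to four additional disaccharides (n) and variable sulfation (s), with optional sialic acid at 291.0954 Da. Pay particular attention to the octasaccharides at 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da, and verify new matches manually.

Then confirm the map on a new preparation. Expose the enriched, desalted fraction to benzonase (two hours, 37 °C, 50 mM Tris-HCl at pH 8.0, 2 mM MgCl2, 1 mM CaCl2). Follow with heat inactivation, ultrafiltration and finally chondroitinase. How much this matters across cell lines is not well established, so process one portion without benzonase alongside it. Design the mutant from every verified site, whatever its remnant length.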